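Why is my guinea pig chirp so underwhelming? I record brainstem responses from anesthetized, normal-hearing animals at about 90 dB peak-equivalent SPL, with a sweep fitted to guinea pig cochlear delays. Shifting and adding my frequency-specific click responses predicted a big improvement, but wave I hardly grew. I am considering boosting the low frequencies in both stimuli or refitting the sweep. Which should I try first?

Record the chirp itself under highpass masking, alongside the click, so you can see whether each cochlear region keeps its amplitude. Your prediction assumed that it does. Loud low frequencies also stimulate the base, and a chirp probably pulls that drive out of step with the on-frequency drive. The basal response shrinks, and wave I depends heavily on it.

Match the pair in spectrum and energy. Record both in quiet and in spectrally matched noise with octave-spaced cutoffs covering your animals' hearing range. Subtract neighboring conditions, align the two waveforms in each band, and integrate absolute amplitude around each wave, using guinea pig latencies. Calculate 100 × (chirp − click)/click and bootstrap over animals. Pure realignment cannot push this below zero.

Hold off on the bass boost. Expect it to increase basal loss without raising the percentage apical gain, reducing the benefit even for later waves. Before refitting, see whether aligning bands on average wave-I latencies actually beats aligning on your later peak.

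This reasoning rests on limited human evidence, so let your own bands decide.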